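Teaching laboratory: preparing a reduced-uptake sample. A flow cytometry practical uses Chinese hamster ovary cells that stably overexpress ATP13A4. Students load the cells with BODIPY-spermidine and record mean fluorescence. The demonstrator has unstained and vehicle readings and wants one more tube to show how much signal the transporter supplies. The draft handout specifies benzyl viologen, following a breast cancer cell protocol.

Students could wrongly conclude that ATP13A4 contributes nothing. Benzyl viologen can suppress native uptake in one line while sparing uptake driven by overexpressed ATP13A4 in another. Prepare the extra tube with methylglyoxal bis(guanylhydrazone), or MGBG, which competes for uptake. Give 10 µM for 30 minutes, add 1 µM probe for two hours, wash, and read. The overexpression evidence comes from one human cell background, so try both compounds before class, alongside cells expressing inactive D486N ATP13A4, and check viability. Blockade may be partial, so use wild-type minus mutant fluorescence in vehicle as the transporter's contribution.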